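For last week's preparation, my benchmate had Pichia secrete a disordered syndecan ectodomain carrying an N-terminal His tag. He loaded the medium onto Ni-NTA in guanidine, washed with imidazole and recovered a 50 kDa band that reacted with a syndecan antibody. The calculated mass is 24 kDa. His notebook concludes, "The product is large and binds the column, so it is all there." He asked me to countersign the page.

Have the band's N terminus read by Edman degradation before signing. An internal start would show that the chain was cut, however high it runs. Yeast O-mannosylation can slow a disordered fragment enough to more than conceal its lost residues. The column offers no guarantee either, since tagless pieces can copurify in guanidine, probably through native histidine clusters. He should add an anti-His blot and check the other end, for example with a C-terminally tagged version. Until both ends are supported, the entry should describe a syndecan-reactive, 50 kDa band that may be truncated.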